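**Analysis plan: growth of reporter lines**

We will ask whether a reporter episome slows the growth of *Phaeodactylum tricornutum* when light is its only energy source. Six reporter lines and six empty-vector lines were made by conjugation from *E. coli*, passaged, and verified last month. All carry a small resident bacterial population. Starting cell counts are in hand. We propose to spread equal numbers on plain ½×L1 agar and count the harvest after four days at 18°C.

Plain agar costs yield when the diatoms are being grown for a mating. In that case, including 5% LB roughly doubles both the harvest and the exconjugants per cell, even with a few bacteria present. These lines already carry their episomes, however, and the outcome is growth supported by light alone. There is no conjugation yield to improve, and LB would introduce organic nutrients. We will use plain ½×L1 as proposed, calculate doublings per day as log₂(final count/starting count)/4, and compare the groups with each line as one replicate.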